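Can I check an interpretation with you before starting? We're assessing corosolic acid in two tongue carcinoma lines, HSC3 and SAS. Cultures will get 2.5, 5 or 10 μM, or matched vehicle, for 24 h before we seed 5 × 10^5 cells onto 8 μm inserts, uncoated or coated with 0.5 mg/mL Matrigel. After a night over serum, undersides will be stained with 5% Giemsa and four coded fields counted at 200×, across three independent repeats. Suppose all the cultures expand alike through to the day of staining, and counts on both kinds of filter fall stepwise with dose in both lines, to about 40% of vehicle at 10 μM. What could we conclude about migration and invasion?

Let's begin with what puts a cell on the underside. It has to be alive, attach and move through a pore, and on the coated filter it also has to get through Matrigel. Our first worry would be that corosolic acid kills cells or slows division, leaving fewer to count. To explain a fall to 40% that way, we'd need something like a 60% shortfall in viable cells arising after equal numbers were seeded. But the cultures expand alike right through to staining, so a loss anywhere near that large is excluded.

Next we might wonder about crowding, since 5 × 10^5 cells is a heavy load if these are 24-well inserts. That load is the same in every group, though, and saturation of the pores or counting fields would tend to compress differences. It wouldn't readily create a stepwise dose response in two lines.

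Now we put the two filters side by side. Crossing Matrigel also requires movement, so a motility defect should lower both counts. If the compound additionally impaired matrix penetration, we'd expect the coated count to fall further. Here both reach 40% of their own vehicle controls, so invasion relative to migration is 0.4 divided by 0.4, or about one. The reduction in invasion is real, and reduced motility is enough to account for it.

We could therefore conclude that corosolic acid dose-dependently reduces transwell migration and Matrigel invasion in both HSC3 and SAS, by about 60% at 10 μM, and that cell death or slower proliferation doesn't explain it. The simplest reading is a shared effect on the cells' ability to attach and move towards serum. Claiming a separate effect on matrix degradation would need its own evidence.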